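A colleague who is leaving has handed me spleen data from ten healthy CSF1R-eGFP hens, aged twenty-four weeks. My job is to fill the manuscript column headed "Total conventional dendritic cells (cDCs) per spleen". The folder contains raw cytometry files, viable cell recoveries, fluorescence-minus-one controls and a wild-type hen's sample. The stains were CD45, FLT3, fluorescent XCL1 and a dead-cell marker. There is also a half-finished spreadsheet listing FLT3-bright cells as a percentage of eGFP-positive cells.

The heading says "total", and the spreadsheet can only describe reporter-positive cells. In these chickens, a cDC can carry a full complement of surface CSF1R and still show little or no eGFP. In young birds that applies to roughly 20% of splenic cDCs. Such cells occur in older birds too, but the evidence is too slight to assume the same proportion. I therefore have to go back to each hen's raw file.

1. I start a clean workspace, select leukocytes broadly by scatter and discard doublets.
2. I reject dead cells, which can bind the XCR1 probe XCL1 without having the receptor.
3. I keep CD45-positive events across the entire eGFP range.
4. I view FLT3 against XCL1 and outline the FLT3-high XCR1-positive population. The minus-XCL1 control decides what counts as XCR1-positive. The FLT3 border belongs where the distinct bright population ends, because the weaker staining below it includes other cells.
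5. I enter (outlined events ÷ live singlet events) × that preparation's viable recovery in the manuscript column.
6. Finally, I use the wild-type hen to split the outlined cells by eGFP, and record the split as a separate description of each bird.

Two things will reassure me: almost no FLT3-high cells should lack XCL1 binding, and the final population should contain some eGFP-negative or low cells. If those are missing despite a clean workspace, I must ask before my colleague leaves whether the files were exported from an eGFP gate or acquired with an eGFP threshold.

This panel cannot confirm that both fractions are MHCII-high and free of MRC1L-B, CD3 and Bu-1, so I will suggest that for the next birds. The legend will state my definition, since other dendritic cell types might have less FLT3. The spreadsheet can stay, provided it is labelled as covering the reporter-positive subset.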